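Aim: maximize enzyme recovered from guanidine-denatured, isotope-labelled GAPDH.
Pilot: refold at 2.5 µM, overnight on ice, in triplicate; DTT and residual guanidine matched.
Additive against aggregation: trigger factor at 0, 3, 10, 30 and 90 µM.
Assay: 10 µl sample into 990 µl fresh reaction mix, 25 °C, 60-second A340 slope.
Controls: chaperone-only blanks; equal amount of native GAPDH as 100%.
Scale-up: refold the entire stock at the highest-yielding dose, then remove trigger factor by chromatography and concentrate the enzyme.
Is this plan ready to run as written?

A 60-second A340 slope is a good measure of GAPDH when the enzyme is already folded and tetrameric, as your native standard is. It also serves for refolding with a simple additive, provided folding has finished before sampling. Trigger factor may break that condition, because it prevents aggregation by binding folding intermediates. On ice, with up to a 36-fold excess of chaperone, released chains can be recaptured repeatedly and remain soluble but inactive overnight.

Consider what happens to those chains in the cuvette. The hundredfold dilution takes 90 µM trigger factor to 0.9 µM, favoring release, and warming speeds folding. But the subunits must still fold and assemble at only 25 nM, which is unlikely to finish within a minute. The assay would mostly count enzyme that was active beforehand. Your preparation, however, goes on to remove the chaperone, giving held chains a chance to mature. The pilot could therefore peak at an intermediate dose even though a higher one preserves more recoverable enzyme, and you would commit all the labelled stock on that ranking.

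Matched DTT and guanidine rule out differences in redox conditions or denaturant, and the blanks cover background activity from the chaperone. Neither those nor the native standard distinguish aggregated protein from protein that is reversibly held, and triplicates would simply reproduce the bias. Nor can you assume the highest dose wins, since bound GAPDH might travel with trigger factor on the column.

I would change the readout before running this. After the overnight incubation, dilute aliquots from every dose about tenfold into DTT-containing buffer at 25 °C, and assay over several hours until activity levels off, treating the native standard identically. If the high doses catch up or overtake, choose by the plateau and build that warm release step into the preparation before chromatography. If they stay low, take one small high-dose aliquot through chaperone removal, and use that dose only if its recovered activity beats the apparent optimum. Then commit the stock.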